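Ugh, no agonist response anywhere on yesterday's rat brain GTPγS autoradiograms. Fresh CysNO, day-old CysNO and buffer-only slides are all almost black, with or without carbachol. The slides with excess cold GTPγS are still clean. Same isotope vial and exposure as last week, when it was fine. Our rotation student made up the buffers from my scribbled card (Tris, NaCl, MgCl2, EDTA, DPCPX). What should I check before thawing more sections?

My bet is missing GDP, since it isn't on your card. Sections need about 2 mM to suppress basal binding. Without it, G proteins load with label regardless of agonist, giving black slides that cold GTPγS still clears. Ask the student, then include fresh GDP in both the preincubation and the labelling mix.

If GDP did go in, check for an old stock or a micromolar concentration borrowed from a membrane protocol. Next check the NaCl, since low sodium raises basal binding, and the isotope dilution, which should give about 40 to 100 pM. Counting an aliquot of leftover mix will settle the latter.

I'd remake the buffer with 50 mM Tris at pH 7.4, 100 mM NaCl, 5 mM MgCl2 and 1 mM EDTA, adding 1 µM DPCPX along with the GDP. Then thaw just enough spare sections to compare basal and carbachol with and without GDP, plus one cold GTPγS control. Wiping them off after washing and scintillation counting gives you a same-day answer. If basal stays high with GDP, try a new lot alongside any of last week's buffer.

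A shorter exposure of yesterday's slides is worth a try, but is unlikely to reveal a response, so plan to repeat the CysNO comparison. And add GDP to the card.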